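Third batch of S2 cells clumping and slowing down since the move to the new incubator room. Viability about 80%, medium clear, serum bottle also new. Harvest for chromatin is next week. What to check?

Check the temperature on the actual shelf first, then the serum, since both changed and three affected batches suggest a persistent cause. Some clumping is normal for S2 cells, but 80% viability is well below the 95% or so you want.

- Log the temperature in a flask of water for 24 to 48 hours. Aim for a steady 25 to 27°C, as incubators without cooling can overheat in a warm room. Confirm that CO2 is off and flasks aren't evaporating.
- Compare the serum lot and heat inactivation with the old bottle. If yours is untreated, try 56°C for 30 minutes, or borrow a proven lot.
- Keep density up, because sparse S2 cells struggle. Reseed at 1 to 2 million per mL with about 20% conditioned medium, and split before 10 million.
- Test for mycoplasma, which leaves the medium clear.

Today, split one culture four ways, with new versus proven serum in the new versus a trusted incubator. Count daily, and within three or four days you should see which restores roughly 24 hour doubling. Thaw an early vial into the trusted conditions now as a backup.

Harvest only if growth has recovered and viability is above 90%, ideally 95%. Otherwise, delay a week, since stress changes transcription and dying cells contribute degraded chromatin.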